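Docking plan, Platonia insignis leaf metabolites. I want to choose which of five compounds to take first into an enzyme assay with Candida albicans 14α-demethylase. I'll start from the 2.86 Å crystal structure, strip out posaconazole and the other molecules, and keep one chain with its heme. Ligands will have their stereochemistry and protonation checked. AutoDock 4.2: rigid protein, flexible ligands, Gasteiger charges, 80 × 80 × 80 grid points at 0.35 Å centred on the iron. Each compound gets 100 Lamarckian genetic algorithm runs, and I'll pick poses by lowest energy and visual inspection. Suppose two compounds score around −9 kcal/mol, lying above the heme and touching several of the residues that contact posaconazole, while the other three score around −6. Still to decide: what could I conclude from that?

I should ask what AutoDock's score was built to describe. It was calibrated mostly on ordinary noncovalent complexes of fairly small ligands, and it relies on simple point charges and a pocket that stays put. This enzyme departs from that at the heme iron, where Gasteiger charges and the standard potentials represent coordination poorly. That would upset my ranking if one compound bound the iron through an accessible nitrogen, as azoles do. The likely leaf metabolites, however, are phenolics and terpenoids, which should depend mainly on packing and hydrogen bonds. I would check the heme charges and avoid comparing scores directly with posaconazole, but I don't expect this to reverse the order.

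Size is the more plausible bias, because large compounds such as biflavonoids collect favourable contacts simply by having more atoms. My gap of 3 kcal/mol is comparable to the method's typical error of roughly 2 to 3 kcal/mol, so it is suggestive, but I cannot read it as the roughly 150-fold affinity difference it nominally implies. If the two leaders are much larger, I should look at score per heavy atom and whether their polar groups have partners. That would temper my confidence without giving me a reason to prefer the other three.

The rigid pocket worries me less. It was shaped around a long ligand and should be fairly accommodating, and my 28 Å box covers the cavity above the heme. Redocking posaconazole would be a useful check, allowing that its tail may reach the box edge.

I can conclude that the two compounds near −9 kcal/mol have plausible poses in the inhibitor pocket and are the sensible ones to assay first, especially if those poses recur across runs. I haven't shown binding, inhibition or antifungal activity, or that the other three are inactive. I would test the two with posaconazole as a positive control and one lower scorer for comparison.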